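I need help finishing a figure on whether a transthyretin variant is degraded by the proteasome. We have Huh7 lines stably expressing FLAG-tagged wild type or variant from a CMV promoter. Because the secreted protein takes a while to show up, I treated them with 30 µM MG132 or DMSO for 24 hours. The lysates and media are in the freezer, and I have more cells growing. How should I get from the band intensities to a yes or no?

A quick reading would take a flat or weaker band to mean that the proteasome is not involved, when the cells may simply have made less protein. Prolonged, high-dose MG132 can lower even a CMV-driven transcript, leaving severalfold less protein in both lysate and medium.

At steady state, P ≈ t × m / (d + s), where m is mRNA and t, d and s are the translation, degradation and secretion rate constants. When secretion dominates, blocking degradation gains little, and a fall in m easily outweighs it.

1. Treat fresh cells with 1–10 µM for 2–8 hours beside matched DMSO. Choose the mildest condition that accumulates polyubiquitin while preserving viability and transgene mRNA. Concentrate the medium or immunoprecipitate the protein before extending exposure.
2. Above all, measure transgene mRNA for every blotted condition, including a repeat of your original treatment. Construct DNA amplifies too, so use DNase and controls without reverse transcriptase. Confirm stable reference genes at equal RNA input, then calculate 2^(−ΔΔCt).
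3. Quantify lysate, medium and insoluble pellet, so that relocation is not mistaken for loss.
4. Compare the fold changes. More protein with steady mRNA is consistent with stabilization. If both fall, the blot settles nothing, and you need a short chase.
5. Express an unrelated reporter from the same vector. If its mRNA also drops, suspect a promoter-level or global effect. Do not invoke NF-κB inhibition without examining IκBα and nuclear p65, since NF-κB mRNA does not report activity.
6. Repeat with epoxomicin. Slower protein loss with both inhibitors in viable cells supports a yes.

These steps are precautions rather than a validated fix. The reversal rests on little evidence, its mechanism is unresolved, and toxicity may contribute. MG132 raises CMV expression in some systems, so let your RNA data establish the direction.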